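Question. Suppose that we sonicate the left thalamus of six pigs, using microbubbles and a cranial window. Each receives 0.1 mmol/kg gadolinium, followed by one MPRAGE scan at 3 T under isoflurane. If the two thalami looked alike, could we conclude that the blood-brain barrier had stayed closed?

Model answer. A small change is being sought in an image that has other strong sources of contrast. Whenever background varies more than the signal, a real effect can pass unseen, and label lying outside the compartment of interest confuses matters further.

MPRAGE separates gray from white matter so strongly that faintly enhancing thalamus may blend into its surroundings. We might therefore reject a sonication that worked. FLASH would flatten the background, but circulating gadolinium would leave vessels bright enough to imitate leakage.

Before concluding anything, use T1-weighted 3D variable-flip-angle turbo spin echo (T1-SPACE), starting at TR 700 ms and TE about 6.4 ms. Flowing blood fades along its echo train while leaked gadolinium stays bright. The support comes from a few macaques and laboratories report mixed results, so test it in pigs: run both sequences in alternating order, confirm that large vessels are dark on SPACE, and look for foci absent from the right thalamus.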